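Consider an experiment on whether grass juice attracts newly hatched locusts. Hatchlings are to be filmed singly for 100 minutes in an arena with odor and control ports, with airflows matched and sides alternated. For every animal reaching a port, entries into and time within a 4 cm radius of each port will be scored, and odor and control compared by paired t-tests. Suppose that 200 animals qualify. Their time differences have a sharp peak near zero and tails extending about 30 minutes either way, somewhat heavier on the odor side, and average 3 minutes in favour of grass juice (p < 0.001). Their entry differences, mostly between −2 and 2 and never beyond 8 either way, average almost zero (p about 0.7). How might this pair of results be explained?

Time in a zone is the number of entries multiplied by the mean length of a visit, so the two measures need not agree. The first question is whether the tests can be trusted with such sharply peaked, long-tailed differences.

A t-test needs the mean difference to be approximately normal, which is a mild demand with 200 animals and tails on both sides. If the standard deviation is roughly 10 minutes, the standard error is about 0.7 minutes, placing the mean about four standard errors above zero. One extreme animal contributes only 30/200, or 0.15 minutes, and the total excess of 600 minutes equals twenty such animals. Non-normality would have to distort the p value more than fiftyfold to change the conclusion, which is implausible here.

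The entry differences are discrete but tightly bounded. A rough standard deviation of 2 gives a standard error of 0.14, so an average advantage much above a third of an entry is unlikely. The test is not concealing a large effect.

Long stays could also use up time available for further entries. However, an average excess of 3 minutes removes only about 3% of the trial. This may matter for the few longest stayers, but is unlikely to cancel a strong tendency to approach the odor across the whole sample.

The likeliest explanation is therefore that both results are sound: hatchlings reach the two ports about equally often but stay longer at the grass juice. That suggests retention near the source, with little evidence of guidance from a distance. The peak near zero and heavier odor tail suggest that long stays by a subset supply much of the effect. Visit durations, walking speed within the zones and first port reached would test this reading. Attributing the retention specifically to odor, as opposed to moisture, assumes that the control air was similarly humid.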